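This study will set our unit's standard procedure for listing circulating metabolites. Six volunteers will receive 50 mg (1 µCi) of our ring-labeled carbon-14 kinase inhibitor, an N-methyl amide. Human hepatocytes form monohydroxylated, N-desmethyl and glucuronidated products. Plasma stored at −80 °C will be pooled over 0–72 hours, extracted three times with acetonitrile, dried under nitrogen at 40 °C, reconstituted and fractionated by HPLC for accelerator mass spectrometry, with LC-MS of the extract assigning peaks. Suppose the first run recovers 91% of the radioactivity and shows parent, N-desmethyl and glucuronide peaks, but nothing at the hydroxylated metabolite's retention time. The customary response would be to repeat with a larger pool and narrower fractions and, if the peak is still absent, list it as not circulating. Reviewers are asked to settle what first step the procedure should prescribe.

A larger pool and narrower fractions would help if the metabolite were too dilute or poorly resolved. Accelerator mass spectrometry is very sensitive, though, and it already shows three components. Pooling over 72 hours could dilute a short-lived product, but one lost that way would represent little exposure. The missing 9% could conceal something, although three acetonitrile extractions should recover an ordinary hydroxylated metabolite about as well as the parent. It might also be cleared or glucuronidated before it reaches plasma, in which case absence would be the right answer.

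What I haven't been told is where the hydroxyl sits. On a ring it would probably be stable. But an N-methyl amide is demethylated through hydroxylation of that methyl group, and the resulting N-hydroxymethyl amide can last long enough to circulate and to be detected in hepatocyte incubations. It can also lose formaldehyde to give the N-desmethyl compound. Since the hepatocytes make both a monohydroxylated and an N-desmethyl product, I have to take that assignment seriously. Storage at −80 °C doesn't trouble me much, but thawing, repeated extraction and drying at 40 °C could allow the conversion.

Would the good recovery rule it out? No, because the label is in the ring and would simply move into the N-desmethyl peak. LC-MS of the same extract would agree with the altered profile. A larger pool would undergo the same treatment, probably with longer drying, so a second negative could wrongly exclude one metabolite while overstating another. This is only a risk, but the customary repeat cannot test it, and I am confident that it should be tested first.

I would prescribe a stability check as the first step. Spike the hydroxylated metabolite, synthesized or isolated from hepatocytes, into blank plasma, take it through the entire procedure, and measure both its loss and any N-desmethyl formation against an unprocessed aliquot. If it converts, reanalyze study plasma with a cold workup without drying, shown to preserve it, before listing anything as not circulating.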